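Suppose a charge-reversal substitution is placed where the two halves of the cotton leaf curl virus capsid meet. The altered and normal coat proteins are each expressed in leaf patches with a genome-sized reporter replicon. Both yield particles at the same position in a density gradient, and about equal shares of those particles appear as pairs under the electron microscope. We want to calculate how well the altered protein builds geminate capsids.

Start from what can happen to a full-length DNA molecule. It can be enclosed in two fused shells, giving G geminates. It can also end up with two separately closed shells, giving D doubles, although the DNA tether is only inferred. Lone shells, including separated doubles, number I.

Only the first route needs a working interface. A pair count measures P = G + D, so P can remain large when G is zero. A gradient measures mainly protein per unit of DNA, which is similar for both routes. Neither observation determines G.

Geometry provides the missing information. Fused halves each lack a pentamer and meet broadly, producing a straight line across the full particle width. Closed shells keep their rounded outlines. Assign pairs to G only when that line is present, scoring blind and setting ambiguous cases aside.

Now compare G/(G + D + I) and G/P with identically handled wild type. Evidence for this mutant behaviour is limited and qualitative, so verify doubtful assignments with class averages or cryo-EM.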